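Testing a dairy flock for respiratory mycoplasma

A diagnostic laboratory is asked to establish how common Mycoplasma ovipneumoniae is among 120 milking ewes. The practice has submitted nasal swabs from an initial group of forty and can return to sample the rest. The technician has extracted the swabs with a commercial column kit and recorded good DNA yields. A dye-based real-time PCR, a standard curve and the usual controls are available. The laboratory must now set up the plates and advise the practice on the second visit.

Two choices largely determine how many infected ewes will be found: the sampling site and the dilution of the template.

The nasopharynx is the better site. It supplies more target, less background DNA and less inhibition than the nostril. At the second visit, the sampler should guide a long swab ventromedially through one nostril, using the distance to the inner corner of the eye as a depth gauge.

For the nasal swabs already received, loading only undiluted DNA is a poor default. Inhibition can survive column purification and abolish amplification altogether. A tenfold dilution sacrifices about 3.3 cycles, yet may recover far more, increasing the positive count severalfold.

Begin by converting each DNA concentration to mass per reaction. Roughly 200 ng in 20 µl should raise suspicion, although this is an informal guide and the responsible substance is uncertain. Then give every extract two wells, one neat and one at 1:10. A product with the proper melting peak in either establishes a positive.

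Next, take the diluted Cq minus the neat Cq. The difference should match the absolute slope of the standard curve, near 3.3, and a distinctly smaller or negative difference marks inhibition. Select the working dilution from the numbers of samples positive in only one well or the other, since averaging differences excludes extracts whose neat reaction failed. Loads for inhibited extracts come from the diluted well multiplied by ten, once a spiked control or further dilution excludes residual inhibition.

Submit a selection of positives and negatives to conventional 16S or nested rpoB PCR, followed by sequencing. A 16S band alone often represents a related species.

Report nasal findings as detectable shedding, because most carriers may escape detection even with dilution. Experience with this approach is narrow, and other kits or probe assays may behave differently. A laboratory that sees the expected difference and no rescued samples should retain neat template.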